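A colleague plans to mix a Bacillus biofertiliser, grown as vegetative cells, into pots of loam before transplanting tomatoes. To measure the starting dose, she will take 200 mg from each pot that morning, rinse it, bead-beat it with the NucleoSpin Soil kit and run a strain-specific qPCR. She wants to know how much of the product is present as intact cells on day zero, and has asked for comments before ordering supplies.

The sampling is sensible, but bead-beating the rinsed soil whole can cost her yield. Separating freshly added bacteria before lysis recovers more of their intracellular DNA on average. For a gram-positive species, lysing just the separated cells gives around two to three times as much, averaged over soil and similar materials. With soil, a recipe that uses different washes and then puts the solids back recovers more again, so that is the one I recommend.

She should keep the centrifuge at 4 °C and proceed as follows.

1. Wash 200 mg of loam for 5 minutes in 1800 µL of PBS containing 5 mM EDTA.
2. Centrifuge at 500×g for 10 minutes and set the supernatant aside.
3. Wash the solids for 5 minutes in 200 µL of 0.125% trypsin. Add 50 µL of 0.125% trypsin inhibitor and continue for 5 minutes.
4. Centrifuge again at 500×g for 10 minutes, keeping both supernatant and solids.
5. Combine the supernatants and pellet them at 10,000×g for 30 minutes.
6. Bead-beat that pellet together with the solids, and purify the DNA as usual.

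Returning the solids suits her loam, although she should leave them out if she ever works with sediment. Even with this recipe, a good deal of DNA stays unrecovered, particularly from gram-positives such as Bacillus. A figure below the label dose would therefore not by itself show that the product is weak.

The improvement is inconsistent from one laboratory to another, so she should spend a spare pot on checking it. She needs three aliquots each for pellet plus solids, pellet alone, and washed soil lysed whole. She should quantify native 16S in all nine, with a dilution to expose qPCR inhibition.

I recommend ordering the trypsin and inhibitor now. She should use the higher-yielding separated version if it outperforms her routine, and otherwise proceed as planned.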